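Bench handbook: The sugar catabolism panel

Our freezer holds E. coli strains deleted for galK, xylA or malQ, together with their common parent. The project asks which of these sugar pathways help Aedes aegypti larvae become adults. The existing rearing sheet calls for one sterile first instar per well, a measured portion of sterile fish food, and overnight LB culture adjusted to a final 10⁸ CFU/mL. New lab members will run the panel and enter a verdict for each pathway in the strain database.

The figure to notice is 10⁸ CFU/mL. That many LB-grown cells probably deliver nutrients that bacteria would otherwise have to make from fish food, so a useful pathway can look unnecessary. Extra wells and finer measurements leave this compensation in place.

1. Run every mutant and the parent at about 10³ as well as 10⁸ CFU/mL in the same experiment. This is the essential change, because a small population must build itself from the diet.
2. Wash the cells and plate each inoculum, to remove broth and verify the dose. Keep food equal, and include uninoculated wells to reveal contamination.
3. Establish that the parent reliably produces adults at the low dose. If it does not, titrate upwards and adopt the lowest dose that works, since a failing reference makes mutants uninterpretable.
4. House larvae singly and inspect them daily for 14 days. Record adults, stalled larvae and deaths separately, because arrest and mortality are different outcomes. Start with five independent replicates.
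5. Measure viable bacteria in the water over time and in fourth instars, especially at the low dose. A strain that colonises well from a large inoculum may struggle from a small one.
6. Fit a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, to allow for variation between runs. Compare each mutant with the parent within each dose, correcting for multiple comparisons.
7. Read yields and counts together. Fewer adults with normal counts point to a metabolic contribution, and recovery at 10⁸ indicates masking. Reduced counts may simply mean poor growth or colonisation.
8. Complement each hit to tie the effect to the deleted gene.
9. Enter "dispensable" only when the low-dose confidence interval excludes a meaningful loss. Record dose and diet, because the verdict depends on both.

Masking is known only for fatty acid degradation in this host on fish food, and its threshold dose is unknown. Running both doses checks whether it extends to sugars.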